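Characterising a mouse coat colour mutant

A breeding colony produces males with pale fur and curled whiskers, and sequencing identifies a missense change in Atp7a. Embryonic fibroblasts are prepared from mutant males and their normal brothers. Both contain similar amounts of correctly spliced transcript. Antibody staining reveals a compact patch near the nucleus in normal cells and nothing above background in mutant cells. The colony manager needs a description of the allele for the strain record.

The allele cannot yet be called a protein null. Microscopy detects endogenous ATP7A where it is concentrated, so a full complement scattered beyond the Golgi may be invisible. Given the normal transcript, suspect faulty localisation first. Run equally loaded mutant, normal and Atp7a-deleted lysates on one Western blot. A band of normal strength means that the protein is present but fails to gather in the Golgi, whereas a weak band points towards instability. The expectation comes from a small number of human lines, so let the blot decide the wording for this mouse.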